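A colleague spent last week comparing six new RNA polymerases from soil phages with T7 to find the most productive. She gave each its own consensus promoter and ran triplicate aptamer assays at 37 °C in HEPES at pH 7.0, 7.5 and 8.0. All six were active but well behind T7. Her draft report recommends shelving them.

The series stops at pH 7.0. Some phage polymerases peak sharply around 6.5, giving roughly two to six times their standard-buffer output, with little warning at neutrality. How many do so is unknown, so she should test before shelving any. She should repeat all six and T7 in 40 mM MES at 6.5, and ideally 6.0, beside HEPES at 7.5. After diluting the products into one neutral dye buffer, she can rank each enzyme by its best blank-subtracted signal over T7's best.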